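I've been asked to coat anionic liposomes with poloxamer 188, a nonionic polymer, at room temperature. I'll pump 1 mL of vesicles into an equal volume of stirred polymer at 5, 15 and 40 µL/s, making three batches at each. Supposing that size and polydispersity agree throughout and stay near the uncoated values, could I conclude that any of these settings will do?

All three feeds are gradual, so finished particles will share the vial with untreated ones. If treatment makes the two attract, they can clump at every setting, and agreement would hide a common fault.

That is probably what happens when cationic liposomes drip into an anionic polymer. The first arrivals turn negative and catch the positive ones behind them. There I would have to try a near-instant addition into vigorously stirred excess polymer before dismissing rate.

But that needs a coat that reverses the charge, and poloxamer has no charge to give. My vesicles start negative, and the layer can at most mask that. Early and late arrivals never carry opposite signs.

So I could take the agreement at face value. I'd report no detectable effect from 5 to 40 µL/s and use the most convenient setting.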